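Why would withholding food make a fatty liver easier to see? I've been reading that zebrafish larvae on a cholesterol-rich diet develop reliably opaque livers only after a fast of about two days, possibly as fat shifts in from elsewhere. Scored while fed, some responders pass as normal.

Then there is the Corynebacterium sensor that reports conversion of benzoate to muconate. Quinate by itself leaves it dark, but boosts its response to benzoate, perhaps through some metabolic benefit. The common thread seems to be that an influence tested without its accompanying stress or signal gets underrated.

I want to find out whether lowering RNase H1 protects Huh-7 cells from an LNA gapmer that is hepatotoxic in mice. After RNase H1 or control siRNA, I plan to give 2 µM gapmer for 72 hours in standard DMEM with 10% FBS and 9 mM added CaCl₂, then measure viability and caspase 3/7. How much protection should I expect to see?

I'm counting on one insult to show its full effect in otherwise unchallenged cells. They are my fed larvae, and the gapmer is quinate without benzoate. The absent partner is dependence on respiration: with glucose available, hepatoma cells tolerate mitochondrial injury, which seems to contribute to gapmer toxicity. I may see little protection simply because there is little death to prevent, and wrongly rule out RNase H1.

Outright starvation isn't the answer here. Swapping glucose for galactose can turn a weak gapmer response into clear death and caspase activation. I'll pilot two to five days in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂, giving each siRNA its own gapmer-free baseline. Since my sequence may behave differently, I'll test protection only once those baseline cultures stay healthy and the toxic gapmer clearly separates from a tolerated one in control-siRNA cells.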